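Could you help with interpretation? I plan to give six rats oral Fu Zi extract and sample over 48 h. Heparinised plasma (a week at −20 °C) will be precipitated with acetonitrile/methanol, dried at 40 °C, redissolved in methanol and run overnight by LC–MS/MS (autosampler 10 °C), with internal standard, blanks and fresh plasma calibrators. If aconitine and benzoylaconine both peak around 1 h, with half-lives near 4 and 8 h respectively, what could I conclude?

You could conclude that both alkaloids reach the circulation quickly after this extract is given, and that benzoylaconine declines about half as fast as aconitine. These would be apparent half-lives after oral dosing, best reported with their spread across the six rats.

Peaks at about 1 h indicate rapid absorption, although they say little about the fraction absorbed. Your 48 h window covers roughly twelve half-lives of aconitine and six of benzoylaconine, which is ample provided you fit only points above the quantification limit.

Aconitine is an ester that can hydrolyse to benzoylaconine or react with methanol, so it is reasonable to ask whether handling could create this pattern. Substantial breakdown is favoured by heat, alkaline conditions or long standing in solution. A week frozen, brief drying at 40 °C and one night at 10 °C are mild, and plasma calibrators taken through the same preparation share the processing losses. Losing a similar fraction from every sample would also leave aconitine's peak time and half-life unchanged. Moreover, benzoylaconine made mainly in the tube would follow the aconitine concentration and show the same 4 h half-life. Its slower decline points to real behaviour in the rat.

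Fu Zi extract already contains benzoylaconine, often much more than aconitine if the root was processed or boiled. Its early peak therefore fits direct absorption, with a possible contribution from aconitine hydrolysis in the animal, and these curves would not separate the two sources.

Report the peak concentration, peak time, area under the curve and terminal half-life for each compound. In practical terms, aconitine should fall to a few percent of its peak by about 20 h, while benzoylaconine should take about 40 h to do the same.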